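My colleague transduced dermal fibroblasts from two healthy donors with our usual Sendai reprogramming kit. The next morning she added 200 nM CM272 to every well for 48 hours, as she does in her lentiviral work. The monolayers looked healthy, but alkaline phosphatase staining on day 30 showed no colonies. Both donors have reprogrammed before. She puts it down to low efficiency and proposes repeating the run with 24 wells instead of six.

A Sendai colony count depends on the vector's RNA continuing to replicate long enough to reprogram the cells. CM272 induces type I interferon response genes in fibroblasts, and these probably cut that replication short. The drug helps reprogramming factors bind chromatin, which can roughly triple lentiviral yield without raising transgene expression. That help is worthless once the factors are gone, so 24 treated wells could be as empty as six.

The repeat should be redesigned as follows.

1. Separate the drug from Sendai. This matters more than anything else here. She can keep the kit and omit CM272, or give CM272 after episomal transfection. Inducible lentivirus also works if integration is acceptable. Pretreatment followed by washout is an untested fix, and two days of exposure already induces the antiviral genes.

2. Size any Sendai production from untreated yields. Divide the colonies needed by each donor's previous colonies per well, and add a margin.

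3. If she changes vector, start at 200 nM for 48 hours. Titrate for lower H3K9me2 relative to total H3 with proliferation preserved, since a little over 300 nM can halve growth. With inducible lentivirus, treat immediately before doxycycline, because the mark recovers within two days of withdrawal.

4. If she wants to explain the failure, keep the investigation small. Evidence for this incompatibility is limited, and the interferon explanation is unproven. Her run also lacked a vehicle control, so a bad vector lot remains possible. She should measure OAS1, MX1 and MX2 after treatment, then follow Sendai RNA and viability for a week in three drug wells and three vehicle wells. Vector RNA falling in healthy treated cells would point to antiviral restriction rather than toxicity.

5. Around day 30, divide colonies by cells seeded and compare with vehicle for the same donor and vector. With a compatible vector, she should expect more colonies on the usual timetable.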